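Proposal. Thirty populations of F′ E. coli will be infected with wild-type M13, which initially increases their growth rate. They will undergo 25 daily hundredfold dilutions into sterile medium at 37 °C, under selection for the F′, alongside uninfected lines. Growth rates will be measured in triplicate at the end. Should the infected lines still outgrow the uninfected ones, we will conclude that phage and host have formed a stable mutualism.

Review. This conclusion uses a trait of one partner as proof that both are present. Yet a symbiont that is imperfectly passed to offspring can drain out of a population, while the trait remains for other reasons, such as changes in the host.

That is a real prospect for M13. It can become undetectable in most populations within twenty such transfers, even though it first improves growth and the receptor plasmid is selected. Phage-free daughters are the probable cause, with resistance still a possibility. Because these populations can remain fast growers, the proposed result could lead you to announce a mutualism in cultures containing only bacteria. It would show only that lines with a history of infection grow faster.

Please add about 1% uninfected ancestor at each transfer in both arms, as this can maintain the phage. With cultures of similar density, combine 2 µl of passaged culture, 2 µl of hundredfold-diluted ancestor freshly grown from frozen stock, and 196 µl of medium. Spot every population's filtrate on susceptible cells at each fifth transfer, and examine negatives by PCR for defective or integrated genomes. Restrict any claim of partnership to lines shown to be producing phage at the end.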